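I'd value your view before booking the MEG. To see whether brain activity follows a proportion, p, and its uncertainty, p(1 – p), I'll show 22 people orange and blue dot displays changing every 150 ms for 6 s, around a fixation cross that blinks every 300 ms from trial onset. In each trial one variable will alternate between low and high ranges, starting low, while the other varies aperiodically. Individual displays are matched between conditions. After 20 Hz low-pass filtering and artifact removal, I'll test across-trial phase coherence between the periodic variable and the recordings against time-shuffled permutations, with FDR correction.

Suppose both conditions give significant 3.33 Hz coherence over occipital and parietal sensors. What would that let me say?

Your variable completes a low–high cycle every two displays, or 300 ms, which gives the 3.33 Hz tag. The display refresh is at 6.67 Hz and would not ordinarily produce that frequency by itself. The fixation cross, however, also blinks every 300 ms. Since it starts at trial onset and your alternation always starts low, the blink and the variable have the same phase relationship on every trial.

Across-trial coherence measures exactly that consistency, so a response to the cross would be coherent with your variable even if the brain ignored the dots. The cross is small, but it is at the fovea, repeats twenty times per trial and needs to evoke only a weak, consistent response to reach significance. You should expect such a response over occipital and parietal sensors in both conditions.

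Your safeguards would not remove it. Time shuffling destroys the rhythm in the null distribution, so the blink response would beat the permutations and survive FDR correction. It also passes the 20 Hz filter. Matching displays helps when comparing conditions, but leaves the blink in each.

The result would therefore show only that posterior activity is locked to something at 3.33 Hz. You could not say that it follows either p or p(1 − p), although real tracking might be mixed in. A difference between conditions would be more suggestive, but their separate significance would not be.

Before booking, make the cross steady. If it must blink, use irregular timing unrelated to the displays. I would also start half the trials high and half low, then permute those starting labels across trials. A response following the variable will reverse phase with the starting range, while one locked to trial onset will cancel. Coherence surviving that design would support tracking of the alternating variable or a feature that covaries with it.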